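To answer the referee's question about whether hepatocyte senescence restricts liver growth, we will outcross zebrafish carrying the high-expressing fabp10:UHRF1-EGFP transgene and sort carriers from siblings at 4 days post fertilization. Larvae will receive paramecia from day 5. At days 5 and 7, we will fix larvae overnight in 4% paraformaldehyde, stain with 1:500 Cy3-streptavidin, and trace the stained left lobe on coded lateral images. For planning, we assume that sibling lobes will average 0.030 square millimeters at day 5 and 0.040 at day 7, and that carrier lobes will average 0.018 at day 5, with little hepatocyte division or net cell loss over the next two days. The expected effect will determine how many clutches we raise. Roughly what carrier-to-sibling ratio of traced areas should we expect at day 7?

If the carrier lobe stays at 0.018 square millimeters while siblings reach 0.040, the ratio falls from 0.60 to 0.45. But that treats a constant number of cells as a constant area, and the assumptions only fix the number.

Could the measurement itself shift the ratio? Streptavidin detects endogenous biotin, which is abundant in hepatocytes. The outline therefore depends on a metabolic property of the very cells that the transgene disturbs. Will senescent hepatocytes keep enough biotin to be seen? Moderate dimming might leave the boundary intact, but severe dimming would make living tissue count as missing, and only in carriers.

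I can reason as far as that risk, but not to its severity or timing. For those I have to rely on limited experimental evidence in this line: carrier livers stain at day 5 and lose the stain by day 7, although they remain visible by EGFP and sibling livers still stain. Loss of specialized hepatocyte functions is the suspected cause, and other liver transgenes need not behave this way.

I would therefore expect a traced ratio near zero, or no measurable carrier outline at all. That would say nothing about growth, so I would not choose the number of clutches from it.

I would trace carriers by EGFP and siblings by streptavidin, using 0.45 only as a provisional anatomical ratio that cell enlargement could raise. In a first clutch, I would image both channels at both ages, confirming that EGFP survives fixation and that the two labels give matching carrier areas at day 5. The day 7 difference and scatter from that clutch would then guide how many more to raise.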